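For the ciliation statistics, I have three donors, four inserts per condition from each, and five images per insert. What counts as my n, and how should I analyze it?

Your n is three, the number of donors. Inserts are technical replicates and images are subsamples, so they make each donor's estimate more precise, but counting them as n = 12 or 60 would overstate your evidence.

I'd analyze it this way:

- Calculate one measure per image, such as percent ciliated area or percent ciliated cells, using the same thresholding rule throughout and scoring blind to condition.
- Average the five images for each insert, then the four inserts, to get one value per donor per condition. If you count cells, pool ciliated and total counts within each insert.
- For two conditions, run a paired t-test on the donor means. Pairing matters because donors often differ greatly at baseline.
- For more conditions, use repeated-measures ANOVA with donor as the block, followed by Dunnett's comparisons against control.

Choose the scale before testing. Raw percentages are usually fine in the middle of the range, while a logit transformation helps near 0 or 100%. Avoid setting every control to 100% and then running an ordinary unpaired test, since that erases the control variance.

A mixed model is the better choice if inserts are missing or numbers are uneven. With insert means in R, use lmer(ciliation ~ condition + (1|donor) + (1|donor:condition)) with Kenward-Roger degrees of freedom. Keep the donor-by-condition term, or the inserts effectively become independent replicates of the treatment effect. With balanced data, expect much the same answer as the simple analysis.

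Plot inserts as small points colored by donor, overlay the donor means, and connect each donor across conditions. Report the mean difference and its 95% confidence interval, with a legend such as "n = 3 donors, four inserts per donor per condition, five fields per insert."

Power will be low, so a nonsignificant result won't establish that there is no effect. Skip the Wilcoxon test, which cannot give a two-sided p below 0.25 with three pairs. If you need firmer evidence, six donors with two inserts each would serve you better for the same number of inserts.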